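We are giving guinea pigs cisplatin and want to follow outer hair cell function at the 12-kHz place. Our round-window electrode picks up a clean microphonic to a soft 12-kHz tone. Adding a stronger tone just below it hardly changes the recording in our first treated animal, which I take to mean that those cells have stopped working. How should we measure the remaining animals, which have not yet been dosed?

Calling those cells dead could misclassify a healthy ear. Neighboring tones isolate the traveling-wave peak, where opposing currents leave little net voltage anyway.

Keep the strong tone at 12 kHz and lower the soft one to 5.7 kHz, which drives those cells nearly in phase. Track the complex difference at 5.7 kHz, soft alone minus paired, from baseline onward. It reports on the 12-kHz place.

In chinchillas, such spacing raises the difference from roughly 18 to 8 dB below the unsuppressed response. Those sizes are unverified for guinea pigs, so compare both spacings before dosing.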